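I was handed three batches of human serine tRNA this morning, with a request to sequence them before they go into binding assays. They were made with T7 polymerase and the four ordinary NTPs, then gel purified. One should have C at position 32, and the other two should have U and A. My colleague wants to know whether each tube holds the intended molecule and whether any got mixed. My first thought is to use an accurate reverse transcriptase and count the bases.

Is there any reason not to choose on fidelity? Position 32 of a serine tRNA makes me pause, because in cells it often carries m³C. If I were mapping that, general error rates would be a poor guide. ProtoScript II, for instance, passes m³C and miscopies it heavily, so a methylated C could look like the U variant.

But these molecules came from ordinary NTPs and have never met a methyltransferase. There is no m³C to copy, and general fidelity is the right criterion.

I will denature the RNA, reverse transcribe with our usual accurate enzyme, and amplify for as few cycles as practical with a proofreading polymerase. My primers must leave position 32 uncovered. After alignment and quality filtering, I will divide each base's count there by total coverage, using neighboring positions to estimate background error.

If the C batch shows T well above that background in repeat libraries, I will report a sequence mixture and check its DNA template. I need neither a demethylase control nor an enzyme comparison.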